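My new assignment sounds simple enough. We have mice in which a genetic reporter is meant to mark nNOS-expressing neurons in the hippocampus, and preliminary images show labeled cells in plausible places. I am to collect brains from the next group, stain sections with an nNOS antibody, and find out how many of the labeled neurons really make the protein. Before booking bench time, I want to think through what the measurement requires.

The fixative matters most. Habit says 4% paraformaldehyde, but that might turn around half of my detectable cells into false negatives, and merely cutting the time may leave them hidden. I'll use 1%, briefly, and skip any 4% perfusion. Because the benefit isn't established for every antibody or population, I'll process some conventionally fixed tissue in parallel. I should expect real staining in pyramidal neurons as well. Each animal's result will be the percentage of reporter-positive somata containing nNOS, which still understates expression because some cells stain only in their neurites.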